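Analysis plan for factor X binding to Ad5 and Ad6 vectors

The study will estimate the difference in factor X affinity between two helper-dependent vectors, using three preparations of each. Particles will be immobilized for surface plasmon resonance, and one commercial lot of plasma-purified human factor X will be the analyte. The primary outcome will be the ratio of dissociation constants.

The lot will be qualified on each type before the ratio is calculated. Plasma-purified factor X can compromise measurements on certain adenovirus types, an error that neither a common lot nor replicate preparations would exclude. Its size and direction are unknown, as it has been described only briefly.

One fraction will receive the factor Xa inhibitor GGACK (125 µM final, 30 minutes on ice), and another will be mock-treated. After separate dialysis and quantification at 280 nm, each will be injected repeatedly over fresh Ad5 and Ad6 surfaces. Treated data will not be presumed correct, because Xa's role and the treatment's effects remain unproven. Constants will come only from double-referenced curves that fit a global 1:1 model.

If both fractions are unstable, analysis will pause for assessment of residual protease, aggregation and surface quality. If they are stable but discordant, the ratio will be declared unresolved. If only the treated fraction performs acceptably, all comparisons will use treated material. If both are stable and concordant on both types, the ratio will be reported as planned.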